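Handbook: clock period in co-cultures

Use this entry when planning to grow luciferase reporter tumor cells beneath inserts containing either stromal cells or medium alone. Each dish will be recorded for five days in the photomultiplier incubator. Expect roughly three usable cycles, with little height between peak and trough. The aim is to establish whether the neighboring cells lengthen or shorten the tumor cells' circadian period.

1. After exponential de-trending, run an FFT-based rhythmicity test (p < 0.05) and log each group's passing fraction. Software can return a period even for noise.

2. Subtract a 24-hour moving average from the original traces and smooth over 3 hours, to reduce drift and jitter.

3. Across hours 24 to 96, derive periods from a damped cosine and from mean intervals between peaks, troughs, rising mean-crossings and falling mean-crossings. This step matters most, because estimators can disagree on direction in brief, weak rhythms. They do in MCF7 Bmal1:luc with 50 μM nobiletin, so check co-cultures too.

4. Test each group difference with 10,000 label permutations and Bonferroni correction. List all five, as averaging conceals conflict.

5. If significant effects conflict, repeat with rhythmic dishes only, comparing signs and sizes because power falls. Report both analyses, and treat new agreement as tentative. For continued conflict, try another reporter.

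6. Declare a firm direction only when several estimators significantly agree. If significant opposition remains or either group lacks a reliable rhythm, record the effect as unresolved.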